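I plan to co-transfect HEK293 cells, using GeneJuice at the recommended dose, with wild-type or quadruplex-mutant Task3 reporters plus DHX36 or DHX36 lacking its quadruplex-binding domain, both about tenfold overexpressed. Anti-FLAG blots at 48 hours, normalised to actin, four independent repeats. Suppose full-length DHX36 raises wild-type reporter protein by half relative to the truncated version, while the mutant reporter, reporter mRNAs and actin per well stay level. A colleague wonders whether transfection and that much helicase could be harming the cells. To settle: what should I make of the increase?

Your colleague's concern is easiest to judge by following the reporter from plasmid to band. If transfection killed cells or reduced plasmid delivery more in one arm, you would expect less actin per well or less reporter mRNA, and both stay level. Stress could still alter translation or protein turnover without changing either, but that should also move the mutant reporter, which makes the same protein and goes through the same extraction and transfer. Every arm also receives the same GeneJuice dose and a similar load of helicase. To explain your result, toxicity would have to cut wild-type output by a third in the truncated arm while sparing the mutant, its mRNA and the cell mass. Mild stress is possible, but such a selective effect is unlikely.

The other place to look is between mRNA and ribosome, where the truncated protein might not be inert. It could compete with endogenous DHX36 for partners and depress the baseline, so that part of the gap reflects a fall in that arm. Without its quadruplex-binding domain it should compete poorly for the RNA itself, making this unlikely to be the main explanation. An empty-vector arm would tell you the gain over normal DHX36 levels, but even some interference would still point to quadruplex-dependent regulation by DHX36.

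I would take the increase as a real, specific post-transcriptional effect. Full-length DHX36 gives about 1.5 times as much protein per reporter mRNA as the truncated version, and the difference requires both the quadruplex sequence and the domain that binds it. The likeliest explanation is that DHX36 relieves the quadruplex's block to translation, and your controls argue well against toxicity. Report it as an effect at tenfold overexpression, relative to the truncation. You would need an ATPase-dead mutant only if you wanted to claim that unwinding itself, beyond binding, is responsible.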